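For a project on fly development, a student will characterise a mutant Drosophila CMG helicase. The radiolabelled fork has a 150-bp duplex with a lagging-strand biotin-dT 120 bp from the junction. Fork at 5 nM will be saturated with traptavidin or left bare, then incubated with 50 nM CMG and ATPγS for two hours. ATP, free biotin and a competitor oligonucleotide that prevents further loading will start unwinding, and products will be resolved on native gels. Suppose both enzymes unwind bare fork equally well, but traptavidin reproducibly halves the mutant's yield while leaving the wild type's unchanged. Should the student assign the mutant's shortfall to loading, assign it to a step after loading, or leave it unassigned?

Traptavidin is present throughout loading, so the order of additions cannot tell us when it acts. We have to lean on geometry. CMG loads on the 3′ arm at the junction, and 120 bp puts the obstacle about 40 nm away along a fairly stiff duplex. A protein about 5 nm across should not obstruct loading from there. Its four binding sites could link forks together, but saturation works against that.

The thing we are most tempted to take for granted is that CMG stays put in ATPγS. The analogue can be hydrolysed slowly, and covering 120 bp in two hours requires only one base pair a minute. Some helicases could therefore reach the obstacle, and the mutant might stall or fall off, before we add ATP. That would spoil any claim about bypass timing, but a helicase that has travelled there has already loaded. The loss would still belong to a later step.

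Could equal yields on bare fork hide a loading defect? With tenfold excess enzyme and such a long incubation, they could. If several helicases load per fork and help one another past the obstacle, a mutant loading fewer might suffer selectively. But this needs both a concealed loading difference and a dependence on cooperation, whereas a single CMG can ordinarily pass a lagging-strand block by excluding that strand. Impaired passage explains the pattern more directly, and the competitor prevents replacement of any enzyme that is lost.

Free traptavidin might instead inhibit the mutant during loading, for instance through an affinity tag. Yet matched constructs would share that tag, and the wild type is unaffected. Similarly, altered gel migration or rebinding to the biotin should affect both enzymes' products alike.

The student should assign the shortfall to a step after loading, most plausibly getting past the lagging-strand obstacle. We can be reasonably confident because the block sits so far from the loading site, although loading was not measured directly. The assignment needs no additional experiment.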